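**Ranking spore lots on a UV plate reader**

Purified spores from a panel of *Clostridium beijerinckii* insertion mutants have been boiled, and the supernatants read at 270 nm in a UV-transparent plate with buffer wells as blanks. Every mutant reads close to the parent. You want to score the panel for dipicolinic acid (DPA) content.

Do not score them as normal yet. Other compounds absorb at 270 nm, so spores with almost no DPA can read high even unheated, and buffer wells cannot correct this. Split every lot equally, boil one half for an hour, and keep the other at 37°C. Pellet, read both supernatants, and subtract unboiled from boiled. Then test both by terbium fluorescence (excitation 270 nm, emission 545 nm) against DPA standards, trusting that result if spiked DPA is recovered. How often this background occurs in your species is unknown, so check each lot.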